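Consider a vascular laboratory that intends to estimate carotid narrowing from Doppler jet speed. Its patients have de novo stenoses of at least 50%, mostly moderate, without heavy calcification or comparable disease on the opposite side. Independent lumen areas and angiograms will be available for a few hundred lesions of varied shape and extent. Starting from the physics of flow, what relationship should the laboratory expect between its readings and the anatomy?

Keep validated velocity criteria, record total lesion length, and test its contribution before correcting for it. Expect area to track velocity most closely, with longer lesions possibly reading slightly faster.

For flow Q through area A, mean velocity is Q/A. At fixed flow, then, log velocity equals a constant minus log A, which is why a faster jet suggests a tighter lumen.

At given Q and A, greater length L costs more pressure. It is tempting to infer a slower jet, but Q also depends on the rest of the circulation, so added resistance does not settle the speed.

The tendency of longer lesions to read faster is an observation and does not follow from these equations. It may reflect length itself, or tighter or more irregular plaques. Results also differ between labs. We therefore leave the coefficients free and fit peak-systolic velocity (PSV) locally:

log PSV = α + β log A + γ log L.

This may take 200–300 lesions. Add a supplementary correction only if γ is clearly positive, duplex lengths match angiography, and grading improves in held-out patients. Otherwise, leave the grades unchanged.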